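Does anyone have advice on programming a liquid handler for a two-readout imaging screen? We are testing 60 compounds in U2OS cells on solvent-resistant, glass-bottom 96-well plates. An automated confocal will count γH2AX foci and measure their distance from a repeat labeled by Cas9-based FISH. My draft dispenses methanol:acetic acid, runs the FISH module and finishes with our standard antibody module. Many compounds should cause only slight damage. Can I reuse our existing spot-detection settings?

Each spot your imager reports comes from antibodies bound to histones that were still in the nucleus at staining time. Your first dispense extracts much of that histone, so mildly damaging compounds would score as inactive whatever settings you used. Swap the modules, because fully assembled staining survives the acid with similar counts.

Program prechilled 100% methanol for 5 minutes at −20°C, a PBS wash and a 1% BSA block. Queue the primary overnight at 4°C and the fluorescent secondary for an hour at room temperature. Next come fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, three PBS washes and the 37°C FISH module. You need no formaldehyde step, and crosslinks would likely get in Cas9's way.

Retune detection on wells that have completed everything. Signal-to-background may be up to threefold lower, and overlap scores may be incomparable with older screens.

Results differ from lab to lab, so run a validation plate first. Titrate etoposide under methanol-only, acid-first and antibody-first conditions. Proceed when antibody-first counts, including after FISH, follow methanol-only counts down to the lowest dose.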